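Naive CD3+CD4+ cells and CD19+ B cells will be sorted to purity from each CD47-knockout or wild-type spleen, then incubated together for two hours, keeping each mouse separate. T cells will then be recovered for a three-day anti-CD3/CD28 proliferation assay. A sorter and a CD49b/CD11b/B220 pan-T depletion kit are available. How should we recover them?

Alloreactivity is no concern, since both partners come from one mouse. Recovery by subtraction can mislead when some unwanted cells lack the identifying marker, much as activated heart fibroblasts contaminate a reporter-negative fraction, probably because their fluorescence lags.

From whole spleen, this kit passes immature NK cells, which are more numerous and divide more in CD47 knockouts. That requires NK-lineage cells in the input, and the initial sort has already excluded them. Only B cells need removing, and they carry B220.

1. Run the kit as directed on both genotypes.
2. Count and dye-label the recovered cells.
3. Stimulate equal numbers and measure division on day three.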